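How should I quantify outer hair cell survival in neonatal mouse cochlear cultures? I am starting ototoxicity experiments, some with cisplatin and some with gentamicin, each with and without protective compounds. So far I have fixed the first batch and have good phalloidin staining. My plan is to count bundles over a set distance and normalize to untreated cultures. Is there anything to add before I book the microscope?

Add a myosin VIIa antibody to the cisplatin experiments, controls included, and score a bundle only when you can trace it through the z-planes to its own labeled cell body. Then take 100 × the treated mean / the control mean of those counts. Cisplatin can separate a hair cell's top from its body, and the leftover bundle still binds phalloidin, so your plan could overstate survival by a few points. Gentamicin seldom does this at around 5 μM for 48 hours, making bundles a fair approximation. For other exposures, double-label a pilot first.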